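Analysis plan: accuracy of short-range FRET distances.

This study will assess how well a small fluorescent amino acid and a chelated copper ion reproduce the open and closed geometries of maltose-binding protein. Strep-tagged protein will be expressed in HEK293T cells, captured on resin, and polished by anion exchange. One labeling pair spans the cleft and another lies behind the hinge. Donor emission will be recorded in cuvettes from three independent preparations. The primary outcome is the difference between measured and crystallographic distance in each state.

Constructs. All standards will carry W340A. Purification alone will not be taken as proof of an empty pocket, because wild-type MBP from this host can remain closed after washing and ion exchange, probably with an endogenous ligand bound. Rapid release of maltose does not imply rapid release of that ligand. Misassigning the state would add the entire conformational change, up to roughly 8 Å, to an error otherwise expected to be about 2–3 Å.

Saturation. Each labeled mutant will be titrated and fitted with occupancy = [L]/(Kd + [L]). We anticipate a Kd of about 280 µM and will collect closed-state data in 10 mM maltose, corresponding to 97% occupancy. A 1 mM addition would reach only 78% and leave a mixture.

Efficiency. Emission will be measured with and without copper in each condition. A construct with no acceptor site will correct for nonspecific quenching, giving E = 1 − (F with copper/F without)standard ÷ (F with copper/F without)control.

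State assignment. Sugar-free samples will be compared with the open structure only if maltose raises cleft efficiency and lowers hinge efficiency, with saturation and approximately the predicted amplitudes. If both pairs sit at closed values and fail to respond, we will investigate pocket occupancy before probe failure.

Distances. We will solve for the mean of a Gaussian distance distribution whose average of 1/[1 + (r/R₀)⁶] equals the observed efficiency. The assumed full width at half maximum will be 8 Å, with sensitivity analysis from 6 to 9 Å. Means will be compared with β-carbon separations. This step addresses modest compression of distance changes and will not be used to rescue an absent response.

Limitations. Carryover is sparsely documented, and glycogen is only a candidate ligand. We will therefore test one preparation with a wild-type pocket in parallel and accept it as an additional standard if it switches fully.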